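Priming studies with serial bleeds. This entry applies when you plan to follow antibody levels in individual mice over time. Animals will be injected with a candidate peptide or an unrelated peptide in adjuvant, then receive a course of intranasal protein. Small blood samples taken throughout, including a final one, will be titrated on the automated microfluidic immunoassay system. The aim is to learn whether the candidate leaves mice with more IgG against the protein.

1. Add an adjuvant-only priming group. At least one unrelated peptide lowers mouse titers to intranasal protein about threefold, so the upper of two curves may just be an unchanged response. The effect is known for one peptide, protein and regimen, so check yours.

2. Include buffer-only mice, because they reveal the adjuvant's own contribution.

3. Keep protein doses and bleeds identical to the end. Early samples cannot show that a control is inert, and a mouse's own prebleed cannot show how it would have responded without peptide.

4. Analyze final log titers by ANOVA, with confidence intervals against adjuvant alone, to see which peptide group moved. Report a lower control as suppression, accept one that matches within a narrow interval, and add animals if the interval is inconclusive.

5. Test final sera against both peptides. This records responses to them, although it cannot identify the cause of a drop.

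6. Record an increase only when the candidate exceeds both the adjuvant-only and unrelated-peptide groups.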